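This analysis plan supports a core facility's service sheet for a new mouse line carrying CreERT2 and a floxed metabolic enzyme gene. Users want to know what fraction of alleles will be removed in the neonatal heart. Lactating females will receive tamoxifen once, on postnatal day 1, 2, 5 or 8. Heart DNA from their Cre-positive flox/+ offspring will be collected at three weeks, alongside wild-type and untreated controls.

We will publish a separately measured value for each injection day, using an assay able to resolve about 1% deletion. One efficiency corrected for growth could badly mislead users, since measured kidney Pkd1 deletion by this route can drop from tens of percent to a percent or so within about a week. Whether this cardiac target behaves similarly is unknown, and these steps will check it.

1. We will run droplet digital PCR on several litters per day, with amplicons inside and outside the floxed interval. Percent deletion will be 200 × (1 − sample ratio/wild-type ratio), each ratio being inside over outside.

2. At every age, we will also quantify the recombined junction, calibrated against known dilutions of deleted-allele DNA. Percent deletion will be 200 × junction/outside copies. This guards against excised circles, which the inside amplicon would count as intact alleles.

3. At 1% deletion, 100 ng contains only about 170 deleted copies, so we will combine wells to reach at least 100 positives, giving roughly 10% counting error.

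4. Each run will include day 2 and uninduced samples. Values indistinguishable from background will be listed as upper limits.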